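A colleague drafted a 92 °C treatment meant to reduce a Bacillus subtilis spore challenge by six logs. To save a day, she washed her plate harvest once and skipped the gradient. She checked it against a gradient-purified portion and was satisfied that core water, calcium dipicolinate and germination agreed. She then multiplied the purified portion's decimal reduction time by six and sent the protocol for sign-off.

The hold needs remeasuring before approval. All three properties can agree while lightly washed spores survive wet heat longer than purified ones, and growth on plates widens the gap. Purely as arithmetic, a tenfold kill that takes 1.5 times as long would turn her six logs into four. She should follow survival of the once-washed material at 92 °C in the treatment liquid and read the six-log time directly from the curve. After allowing for warm-up and batch variation, she should verify it with those same spores at the load's coldest point.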